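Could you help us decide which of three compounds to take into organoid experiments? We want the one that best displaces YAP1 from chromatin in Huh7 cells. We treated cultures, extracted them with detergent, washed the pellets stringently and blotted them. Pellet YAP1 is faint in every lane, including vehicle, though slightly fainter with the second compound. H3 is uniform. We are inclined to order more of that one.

Hold the order. Your washes may have removed YAP1 from every sample, leaving you to rank the remnants. Histones bind too tightly to reveal that loss.

First, stain matched cultures. Nuclear YAP1 in vehicle cells that blots as soluble points toward an extraction artifact. Experience with this is mixed across labs, with no known explanation, so establish what happens in yours. Routine fractionation with imaging would suffice for nuclear exclusion, but your decision rests on chromatin association.

Next, repeat the treatments and secure the complexes before lysis. Incubate rinsed cells in PBS with fresh 1 mM DSP, a cleavable crosslinker, for 30 minutes at room temperature. Quench with Tris and extract in lysis buffer containing 6 M guanidine and no reductant. Linked YAP1 should remain as actin and most background dissolve. After five PBS rinses, sonicate the pellet in LDS buffer with DTT and heat for 10 minutes at 70°C.

Finally, compare equal cell equivalents, including vehicle without DSP. Confirm actin depletion and YAP1 release by micrococcal nuclease, since pelleting alone doesn't establish binding. The assay is mainly qualitative, so choose only on a clear, repeatable difference.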